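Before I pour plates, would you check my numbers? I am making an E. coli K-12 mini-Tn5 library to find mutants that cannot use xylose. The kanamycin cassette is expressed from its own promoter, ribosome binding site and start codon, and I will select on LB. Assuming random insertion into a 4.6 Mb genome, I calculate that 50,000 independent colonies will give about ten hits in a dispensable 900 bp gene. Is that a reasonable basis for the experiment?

Your cassette brings its own transcription and translation signals, so the ordinary calculation applies. Yield needs an extra discount when resistance depends on fusion to the interrupted protein, because even in-frame insertions may then fail and survivors may cluster at gene ends. Experience with that varies among labs, so check recovery against an unselected pool if you ever use such a reporter. Your present construct needs no frame or fusion correction.

Expected hits equal colony number times gene length divided by genome length. Here, 50,000 × 900 / 4,600,000 is about 9.8. Counting only the central 80% of the gene, where disruption is more reliable, gives about 7.8. The Poisson probability of missing that region is exp(−7.8), or roughly 0.04%.

Real insertion is somewhat uneven, and short genes will be missed more often, so treat that as an ideal figure. Go ahead with 50,000 colonies and sequence the pool to confirm its complexity. Then compare replicate cultures on xylose and glucose, looking for mutants depleted specifically on xylose.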